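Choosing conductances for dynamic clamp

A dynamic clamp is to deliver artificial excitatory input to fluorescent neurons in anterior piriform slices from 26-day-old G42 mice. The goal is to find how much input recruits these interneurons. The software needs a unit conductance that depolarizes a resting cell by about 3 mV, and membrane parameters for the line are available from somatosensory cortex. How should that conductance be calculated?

The instrument injects I = g(E − V), where g is conductance and E is its reversal potential. At steady state, a passive cell balances this with a leak current ΔV/R. Writing D for E minus the resting potential gives g(D − ΔV) = ΔV/R, so

g = ΔV / [R(D − ΔV)].

The answer therefore scales inversely with input resistance R. Fluorescence reports transgene expression and does not fix R. Young piriform G42 cells are adapting, broad-spiking neurons with about seven times the resistance of their neocortical counterparts, so the somatosensory value makes g about sevenfold too large.

A measured R reflects both the cell and the preparation. To separate these, hold the preparation constant: record about five labeled cells in each of piriform cortex and neocortex within the same slices, comparing resistance, spike width and maximum rate. Agreement with published values in both permits borrowing. Disagreement in both suggests technique, age or the line. When piriform alone disagrees, stain for parvalbumin and calculate g from the resistance you measured there.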